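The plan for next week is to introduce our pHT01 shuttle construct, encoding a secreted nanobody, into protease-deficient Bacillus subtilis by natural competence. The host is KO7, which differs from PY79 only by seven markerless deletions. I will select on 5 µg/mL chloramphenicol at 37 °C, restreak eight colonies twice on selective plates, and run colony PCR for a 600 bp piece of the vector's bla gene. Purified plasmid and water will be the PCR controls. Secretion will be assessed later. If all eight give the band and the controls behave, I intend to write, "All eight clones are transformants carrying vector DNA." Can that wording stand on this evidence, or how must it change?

The observations will be growth on chloramphenicol through two restreaks and a bla amplicon from each clone. The sentence fails only if both could arise in cells that never acquired vector DNA.

Resistance alone could reflect a spontaneous mutant or a marker left over from strain construction. KO7's deletions are markerless, however, and PY79 supplies neither the vector's cat gene nor its bla gene. A spontaneous mutant would not give the band. The native Bacillus beta-lactamase gene is too different from the vector's to be a credible source of a matching 600 bp product, so an untransformed host reaction would add little here.

The band could also come from DNA outside the cells, since the transformation mixture is spread on the first plate. Two successive restreaks dilute that material enormously, while requiring the cells to keep growing under selection. Contamination of PCR reagents with bla is a real possibility in general, but the water control addresses it. Surviving cloning bacteria are not a plausible explanation when the input is purified DNA.

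What remains is how much the sentence claims. Natural competence takes DNA up as single strands, and plasmids can rearrange as they are re-established. A positive clone could therefore carry an intact construct or one with a damaged nanobody cassette, and this PCR would score them alike. That would undermine a claim of an intact, freely replicating or expressing plasmid. The proposed wording asserts none of those things, and either clone would still be a transformant carrying vector DNA. Selection and PCR support that statement through two separate parts of the vector.

The wording can stand. If all eight give the band and the controls behave, I am confident that “All eight clones are transformants carrying vector DNA” is justified without further work.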